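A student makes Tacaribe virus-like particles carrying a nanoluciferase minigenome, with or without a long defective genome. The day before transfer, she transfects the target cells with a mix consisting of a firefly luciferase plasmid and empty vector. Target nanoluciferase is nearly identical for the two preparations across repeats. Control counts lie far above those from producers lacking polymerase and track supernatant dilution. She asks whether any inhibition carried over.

**1. When can transfecting targets conceal interference?**

It can happen when the plasmids supply extra nucleoprotein and polymerase, which probably relieves the competition that defective genomes cause.

**2. Does that apply to her cells?**

No. Neither firefly plasmid nor empty vector supplies replication proteins. Her controls also show that the readout is measurable and responds to input.

**3. How should she analyze and report the result?**

She should divide the defective-genome signal by the control signal as usual, give the ratio with its uncertainty, and report no detectable carryover under these conditions.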